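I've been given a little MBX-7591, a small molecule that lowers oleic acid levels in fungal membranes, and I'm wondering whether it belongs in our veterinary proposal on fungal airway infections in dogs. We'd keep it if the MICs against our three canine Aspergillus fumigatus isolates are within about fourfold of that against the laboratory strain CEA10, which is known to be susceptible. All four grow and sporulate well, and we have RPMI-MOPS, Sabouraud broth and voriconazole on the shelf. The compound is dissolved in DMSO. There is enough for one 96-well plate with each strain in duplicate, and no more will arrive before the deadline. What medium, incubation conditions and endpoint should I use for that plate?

Four strains in duplicate occupy all eight rows, leaving ten twofold dilutions, a solvent growth control and a sterile well in each. That allows only one condition. Voriconazole would take up space without helping the comparison with CEA10.

Because the compound lowers oleic acid, any outside supply could bypass it. A well containing ten micrograms of young mycelium might need only around a hundred nanograms of oleate. Sabouraud contains milligrams of peptone per well, so even trace lipid could approach that amount. Defined RPMI-MOPS without serum supplies essentially none.

The spore suspension is another possible source. Tween 80 is about one fifth oleate, so a 0.05% harvest solution diluted a hundredfold leaves roughly 200 nanograms in a 200 microlitre well. That is comparable to early demand if the fungus releases it, and it is easily avoided. Reserves inside the conidia should run out after a few doublings, permitting germ tubes without visible growth.

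Low oxygen might increase potency, since desaturation requires oxygen, but the decision rests on a ratio between strains and ordinary air should serve. DMSO at a constant 1% or less should be tolerated. All four strains grow well, so unequal growth is unlikely to create a fourfold difference by two days. Reading at one day could confuse delayed germination with inhibition, while much longer incubation invites breakthrough and evaporation. Partial inhibition is also harder to score consistently than a clear well.

I would use RPMI-MOPS at pH 7.0 with about 100,000 conidia per millilitre, incubated without shaking in humidified air at 35°C for 48 hours. The MIC would be the lowest concentration with no visible growth, with the dilution series centred on the known CEA10 value. My two precautions are to harvest conidia without Tween 80 and to require full growth in the solvent controls. I am fairly confident that this will resolve a clear difference, although exactly fourfold would remain borderline.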